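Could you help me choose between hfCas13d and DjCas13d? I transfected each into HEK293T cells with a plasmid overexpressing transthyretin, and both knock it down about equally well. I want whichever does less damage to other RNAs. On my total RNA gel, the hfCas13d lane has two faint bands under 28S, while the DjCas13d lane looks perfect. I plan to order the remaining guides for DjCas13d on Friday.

Hold the order, and give that gel no vote. DjCas13d can leave rRNA intact while dysregulating hundreds of genes, whereas the usually cleaner hfCas13d sometimes fragments it.

Put both enzymes in one backbone carrying untargeted mCherry. Transfect four wells per enzyme with the transthyretin guide and four with a non-targeting guide, including the target plasmid throughout. At 48 hours, divide each enzyme's background-subtracted red signal with the targeting guide by its own control signal. At comparable knockdown, choose the ratio nearest one, even if that enzyme produces the extra bands.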